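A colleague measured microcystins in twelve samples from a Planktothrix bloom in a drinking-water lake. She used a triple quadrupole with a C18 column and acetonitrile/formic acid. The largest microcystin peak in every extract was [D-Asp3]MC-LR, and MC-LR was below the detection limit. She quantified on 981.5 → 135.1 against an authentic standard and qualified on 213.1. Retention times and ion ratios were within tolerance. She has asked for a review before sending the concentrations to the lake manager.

Her approach suits these samples. The familiar concern with these transitions arises when a small amount of [D-Asp3]MC-LR sits beside much more MC-LR. Minor companions of MC-LR that lack an Adda backbone methyl can then coelute and add to both signals, making selective fragments such as 539.3 and 375.2 necessary. In her extracts, however, the target is the main microcystin and MC-LR is undetectable. The overestimate is roughly interferent divided by analyte, and there is no large MC-LR pool whose trace companions could make that fraction matter. She does not need to reacquire the data.

The review should follow the ordinary sequence.

1. Confirm that the calibration standards back-calculate within the laboratory's limits and that check standards remained stable through the batch.
2. Make sure that every sample lies inside the calibrated range. With such a large peak, saturation deserves attention, and any extract above the top standard should be diluted and reinjected.
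3. Inspect the procedural blank and the injections following the strongest samples for contamination or carryover.
4. Check that integration is consistent between standards and samples, and keep the passing retention and ion-ratio results with the batch record.
5. Review matrix spike recovery and duplicate agreement. If ion suppression is evident, use dilution or matrix-matched calibration.
6. Calculate the lake concentration as measured concentration × dilution factor × final extract volume ÷ water volume extracted, keeping units consistent.
7. State whether the preparation measured dissolved toxin, cell-bound toxin or both, and whether a recovery correction was applied.

Provided these routine controls pass, she should send the 135.1 results as [D-Asp3]MC-LR with her usual uncertainty. MC-LR should be listed as not detected, with its detection limit.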